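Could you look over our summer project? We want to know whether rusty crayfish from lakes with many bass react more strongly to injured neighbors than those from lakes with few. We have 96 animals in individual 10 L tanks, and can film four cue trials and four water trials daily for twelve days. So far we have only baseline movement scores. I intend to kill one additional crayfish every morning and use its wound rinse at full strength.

Your donor changes whenever the date does, so an unusually potent donor will look like an unusually responsive day. Full-strength rinse may also saturate the response and hide lake differences. One frozen pool, diluted as needed, addresses both problems with fewer animals.

In northern crayfish, frozen rinse works for about a month. Experience varies among labs, however, and yours is another species. First compare fresh rinse, frozen rinse and water on spare animals at your intended dilution, because a strong dose can conceal lost potency. If frozen rinse holds up, proceed as follows.

1. Chill at least three donors, including both sexes, for ten minutes. Kill them by splitting along the midline, without chemical anesthetics.
2. Section both claw palms and three abdominal joints. Wash both faces of each cut with 10 mL of water apiece, collecting 100 mL per donor.
3. Filter and mix everything. Immediately freeze 10 mL aliquots, including spares, at −20°C.
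4. Thaw one daily and dilute it, starting from a tenfold default. Use it within about 3.5 hours and discard the remainder. To seek a submaximal response, pilot hundredfold to thousandfold dilutions, although a graded response there is unconfirmed.
5. Add food odor and film five minutes, requiring at least 30 seconds of movement, since resting animals cannot slow down.
6. Add food odor again, release 20 mL of cue or water within about 5 cm of the crayfish, and film another five minutes.
7. Score time moving as (after − before)/before. Active cue gives more negative scores than water. Compare that gap between lake types.

Report exposure as donors per liter of working solution times dose volume divided by tank volume. Tenfold gives 1 × 0.02/10 = 0.002 donors per liter. Balance lake types and controls across days, and watch for a shrinking cue effect.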